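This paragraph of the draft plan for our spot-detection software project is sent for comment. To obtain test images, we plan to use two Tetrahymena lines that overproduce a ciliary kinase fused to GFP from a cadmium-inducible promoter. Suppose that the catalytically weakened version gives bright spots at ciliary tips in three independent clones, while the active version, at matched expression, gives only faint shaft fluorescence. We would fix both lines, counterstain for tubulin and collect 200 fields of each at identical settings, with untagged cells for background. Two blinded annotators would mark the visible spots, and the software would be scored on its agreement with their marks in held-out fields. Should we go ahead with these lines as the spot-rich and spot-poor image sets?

Your two lines may differ in more than their spots, so the question is whether those other differences can corrupt the score. The likeliest comes from the kinase activity itself. As a matter of background knowledge, overproducing certain ciliary kinases shortens cilia or causes their loss in Tetrahymena. The active line might therefore lack tip spots because its tips are altered, while the weakened enzyme might accumulate because it cannot release its partners. That would matter greatly if you were inferring where the normal kinase works. Here, however, the reference is what annotators see in each image, and a visible spot is a valid target whatever produced it.

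Could the software exploit a difference in cell shape or ciliary length? It could if it were rewarded for naming the line, but it is being scored against individual marks in held-out fields. Recognizing the spot-rich line would not tell it where to put those marks. The active line also shows shaft fluorescence, so it supplies fluorescent structures that should not be called spots, which is just what a useful spot-poor set needs. Any real spots in that line will simply be marked and counted.

Cadmium stress and overproduction could make the cells abnormal, but both lines use the same promoter at matched expression, and you make no claim about normal physiology. Fixation could alter the pattern, but annotators and software will see the same fixed images. Identical settings prevent exposure from manufacturing the contrast, and the untagged cells show what background and the tubulin stain contribute. Three independent clones make it unlikely that the bright tips are a quirk of one transformant.

None of these differences gives a convincing route to a misleading measure of agreement on these images, which is all the paragraph promises. I am confident that the lines suit that purpose, and explaining why they differ would not change a single annotation. Go ahead with them as the spot-rich and spot-poor sets, as written.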